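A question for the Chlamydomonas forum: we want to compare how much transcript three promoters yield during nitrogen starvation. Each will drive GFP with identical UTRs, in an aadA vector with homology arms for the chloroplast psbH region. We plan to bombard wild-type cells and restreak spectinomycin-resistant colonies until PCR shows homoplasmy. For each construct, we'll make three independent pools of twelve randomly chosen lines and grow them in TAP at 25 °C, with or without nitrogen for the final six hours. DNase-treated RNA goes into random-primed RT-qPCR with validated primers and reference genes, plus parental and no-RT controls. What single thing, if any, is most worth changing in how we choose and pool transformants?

My first concern with pooled Chlamydomonas transformants would be position effects and silencing, which can let a few strong lines dominate an average. Those are problems of random nuclear integration, though. These constructs enter the chloroplast genome by homologous recombination at one site, so lines carrying the same construct should be nearly isogenic. Variable proportions of transformed genomes could still alter dosage, but restreaking to homoplasmy deals with that.

I next wonder what selection leaves behind. Spectinomycin inhibits chloroplast translation, which could disturb transcript levels, but these lines are resistant and the measurement cultures are described as growing in TAP. The aadA cassette could send some read-through transcription into GFP or affect neighbouring genes. Its position is shared by all three constructs, however, and choosing or pooling colonies differently would not alter that context.

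Bombardment can cause incidental nuclear mutations, and repeated endogenous sequences can occasionally recombine in the plastid. Would an odd line mislead me? In a roughly balanced pool of twelve, one completely silent line lowers the signal by about eight percent, which is small on the scale of RT-qPCR. A line that overgrew its pool would matter only if it also expressed unusually, and that should appear as disagreement among the three independent pools. Random picking avoids the bias I would introduce by choosing bright colonies.

Nitrogen starvation can change chloroplast RNA turnover and genome content, and acetate shapes that response. Still, all constructs share the host, medium, coding sequence and UTRs, so I expect those effects to be common to them. The stated aim is transcript yield, which is what the assay measures. Random priming suits chloroplast RNA, and DNase with no-RT controls covers the abundant plastid DNA.

I see little risk that line choice or pooling will distort this comparison. I would go ahead with three random pools of twelve per construct, as planned.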